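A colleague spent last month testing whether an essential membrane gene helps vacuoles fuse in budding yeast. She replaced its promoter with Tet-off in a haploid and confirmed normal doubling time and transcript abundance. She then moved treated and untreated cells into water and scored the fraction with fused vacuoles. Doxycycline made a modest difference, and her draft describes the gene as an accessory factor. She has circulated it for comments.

The word "accessory" is premature, because fusion was never scored in wild type. The promoter swap may itself have removed much of the gene's function, in which case doxycycline acted only on the remainder. Her growth and transcript checks cannot settle this, and nothing yet shows whether her strain is affected.

The most valuable addition is a fusion assay containing the parent, her strain and a rescued derivative. She can make the derivative by integrating the gene with roughly 1 kb of native sequence on either side. All three should be scored with and without doxycycline, at a repressing dose that mostly preserves growth.

She should begin by dividing untreated fusion by parental fusion. If independent cultures place this ratio tightly around 1, her original comparison stands. If it is low and rescue restores it, the draft understates the gene's role. Multiplying it by her treated-to-untreated ratio gives the total effect, which she should adjust for any drug response in the parent. Failed rescue would suggest a secondary mutation, a construct effect or a faulty added copy. A second transformant should confirm the conclusion.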